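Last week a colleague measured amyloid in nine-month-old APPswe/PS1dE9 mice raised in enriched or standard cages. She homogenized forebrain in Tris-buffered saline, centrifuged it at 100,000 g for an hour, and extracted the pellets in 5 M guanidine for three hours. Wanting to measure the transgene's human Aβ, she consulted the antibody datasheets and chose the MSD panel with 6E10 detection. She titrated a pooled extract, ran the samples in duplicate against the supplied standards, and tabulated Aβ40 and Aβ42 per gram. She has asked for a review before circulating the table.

The first thing to establish is whether these mice make the same peptides as those in the standard vials. When a mutation alters an antibody's binding site, datasheets are an incomplete guide. Arctic Aβ, for instance, is altered within the 4G8 epitope, yet that does not establish that 6E10 will detect it more sensitively. Such material calls for trying both kits on tissue extracts and treating absolute concentrations cautiously.

Her line presents no such difficulty. The Swedish substitutions precede the start of Aβ, and the exon 9 deletion is in presenilin. They affect how much of each peptide is produced while leaving its binding sites intact. Her standards match her analytes, and the preference of 6E10 for human over mouse Aβ suits her question. Choosing from the datasheets was sound, as was her extraction.

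The remaining review is routine and can be done from her existing files:

1. Confirm that each reported value falls within the quantifiable range. Plaque-bearing tissue needs substantial dilution, and Aβ40 and Aβ42 may need different amounts.
2. Inspect the pooled titration. Dilution-corrected values should agree around the dilution she used.
3. Verify that standards and samples had matching final guanidine concentrations. For example, a 1:1,000 dilution of her pellet extract contains 5 mM.
4. Check duplicates and plate controls against the lab's usual acceptance limits.
5. Recalculate a few entries as reading × dilution factor × extract volume ÷ tissue mass.
6. Add Aβ42/Aβ40 for each animal, and compare housing conditions separately for the two fractions, allowing for mice that shared a cage.

Once those checks pass, she can circulate the table as human Aβ concentrations. A parallel 4G8 run or specially synthesized calibrators would not be needed to answer her question.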